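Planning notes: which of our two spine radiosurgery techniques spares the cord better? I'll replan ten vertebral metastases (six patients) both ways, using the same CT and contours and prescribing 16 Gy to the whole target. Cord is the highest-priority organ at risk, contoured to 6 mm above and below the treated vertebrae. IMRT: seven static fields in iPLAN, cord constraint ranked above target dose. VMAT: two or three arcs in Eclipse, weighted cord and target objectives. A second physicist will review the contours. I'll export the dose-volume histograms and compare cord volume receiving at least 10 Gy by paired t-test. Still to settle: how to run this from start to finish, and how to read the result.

The comparison will show which technique spares the cord better only if target coverage is matched first. IMRT ranks the cord above the target, whereas VMAT trades one against the other, so IMRT could win simply by underdosing the tumour beside the canal. With dose falling by roughly 10% per millimetre there, giving up a thin rim of target could account for the whole difference.

After contour review, I'll fix a common coverage goal, such as 16 Gy to 90% of the target, with the same cord and hotspot limits. I'll reoptimise each plan until cord dose falls no further at that coverage, then calculate on matching fine grids and extract the histograms in one program. Alongside absolute cord V10, I'll record near-maximum cord dose and near-minimum target dose. Lesions within a patient aren't independent, so I'll average their differences and run the paired test on six patients, reporting the confidence interval.

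Lower V10 at equal coverage favours that technique as we implement it, software included. Lower V10 with poorer coverage shows only a different compromise.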